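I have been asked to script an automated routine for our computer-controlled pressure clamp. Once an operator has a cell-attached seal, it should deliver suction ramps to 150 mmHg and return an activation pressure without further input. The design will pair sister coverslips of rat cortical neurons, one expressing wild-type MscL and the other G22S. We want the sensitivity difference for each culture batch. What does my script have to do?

Each trace arises as suction stretches the membrane in the pipette while that membrane is still part of a living cell. The result can be a partial response, a burst of small currents, or a full one, which is larger, less noisy and cuts off at release. Partial thresholds lie just below 150 mmHg for both variants, probably because the cytoskeleton resists stretch, though the ceiling might also mask a gap. Full thresholds are roughly 50 mmHg lower in G22S. A simple onset detector would treat both kinds alike, and pairing coverslips wouldn't undo that.

First, I'll program about ten identical ramps for a few patches per variant and plot shape and threshold by cycle. It's only an impression that partial responses tend to come first, but storage is cheap, so the script must never reject late sweeps as drift.

Second, and most important, it must hold back its answer until traces have been classified by waveform with the variant hidden. It will then return one full threshold per cell and count patches that have none. Partial responses and spikes go in a separate file for anyone aiming to trigger firing.

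Third, I'll fix the run length. Immediate, stable full responses need just a few ramps. Sliding thresholds call for matched cycle numbers. If separation appears only in later, stable full responses, I'll put about ten standard cycles before the measurement.

Fourth, we'll check excised patches, where G22S should land within about 10 mmHg of its full threshold. I have no such assurance for wild type.

Is this certain to work? No. Sorting does expose the difference in these neurons, but it costs usable cells, and the ten-cycle lead-in has never been tested. The pilot plots will show whether it helps on our rig. I'll make the cycle count adjustable and calculate each batch's difference from full responses only.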